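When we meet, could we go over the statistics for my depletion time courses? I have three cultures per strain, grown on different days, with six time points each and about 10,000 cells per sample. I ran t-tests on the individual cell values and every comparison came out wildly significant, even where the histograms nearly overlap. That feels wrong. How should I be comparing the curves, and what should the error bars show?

Your instinct is right: your sample size is three cultures per strain. Cells in one tube share the same growth and handling, so treating them as 10,000 independent replicates makes even trivial differences between tubes look significant.

Reduce each sample to one number, usually the median fluorescence of consistently gated single cells. Subtract the median of an untagged control, then divide by that culture's corrected time zero value to get the fraction remaining. Compare the starting levels separately, because normalising hides basal degradation. If a histogram has two peaks, report the fraction of responding cells and their median instead.

To compare curves, I'd fit each culture separately to an exponential decay with a plateau, giving three half-times and three plateaus per strain. Choose the measure that answers your biological question before testing, and run a t-test on those values, taking logs of the half-times. Use a paired test if the strains ran side by side each day, and Welch's test otherwise. Report the ratio or difference with its 95% confidence interval, and apply a Holm correction if you make several comparisons.

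If the curves have a lag or fit poorly, use the area under each curve. For an overall test of shape, a mixed model with strain, categorical time and their interaction also works, with culture as a random effect and day as a block. Leave out normalised time zero, since it has no variance.

Plot the three cultures as individual points, with their mean and standard deviation at each time, and say in the legend that n is three independent cultures. With so few, a nonsignificant result doesn't show that the strains are equivalent. If a small difference matters, use this variability to plan a larger experiment.

For the meeting, bring a spreadsheet with one row per sample, listing strain, day, time, median and background, plus a set of overlaid histograms. You can do this analysis with the cultures you've already measured.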